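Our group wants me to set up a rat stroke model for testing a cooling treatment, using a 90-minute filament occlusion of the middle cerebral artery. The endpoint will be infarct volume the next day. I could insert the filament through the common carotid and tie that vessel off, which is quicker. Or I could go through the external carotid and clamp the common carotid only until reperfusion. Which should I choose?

The temporary clamp sounds safer, but both options shut the carotid during ischemia. In mice, even temporary closure can infarct the posterior cerebral artery territory and roughly double the lesion. That comes from young males of one C57BL/6 stock occluded for an hour, and results are mixed across labs. For rats I can only treat it as a possibility, though one that could distort the cooling comparison.

I prefer external carotid entry because it leaves me the option of keeping the common carotid open. Before testing cooling, I will have someone score about 20 coded rat brains for hippocampal and thalamic infarcts, and I will account for every death and exclusion. If they find none, the clamp stays and we keep looking for infrequent cases.

If they find some, I will run a randomized pilot with the carotid open, the pterygopalatine artery temporarily tied to maintain deep ischemia, and a short coating. The 1.5 mm length is for mice, so I must work out the rat size. I will drop the clamp only if posterior infarcts decrease and cortical flow still falls by over 80%.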